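A bioinformatician would expect the predictor with the most confirmed protein interactions to be best at finding partners. Yet it may mostly list proteins that bind themselves, a much safer bet. Its skill at finding partners shows only when those pairs are scored separately.

Similarly, an enzyme may seem to favour methylated pectin when that batch simply has shorter chains, which correlate with faster cleavage. Comparing batches of equal chain length helps to decide. Both scores mix the claimed property with an incidental one.

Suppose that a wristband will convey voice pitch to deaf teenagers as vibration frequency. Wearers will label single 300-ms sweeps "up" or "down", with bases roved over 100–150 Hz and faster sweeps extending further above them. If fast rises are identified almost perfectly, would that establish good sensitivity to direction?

| Case | Score | Claim | Incidental trait |
|---|---|---|---|
| Predictor | Confirmed hits | Finds partners | Self-pairs |
| Enzyme | Cleavage rate | Prefers methylation | Short chains |
| Wristband | "Up" answers | Conveys direction | High frequency |

In hearing, high sweeps attract "up" regardless of roving, even when they fall steeply. If touch behaves likewise, which is only a suspicion, success on fast rises would overstate sensitivity.

**Check:** Examine falls separately. Accuracy that declines with rate or base frequency suggests judgments of height.

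**Redesign:** Use odd-one-out, with a reference followed by its copy and reversal in random order, all within the same frequency limits. This measures discrimination, without proving that direction is felt.

**Fit:** Implanted children need steep sweeps (thresholds near 2.5 octaves/s), generous lapse allowances and a low criterion, d′ = 0.77. For the wristband, establish the rates and plateau in a pilot.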